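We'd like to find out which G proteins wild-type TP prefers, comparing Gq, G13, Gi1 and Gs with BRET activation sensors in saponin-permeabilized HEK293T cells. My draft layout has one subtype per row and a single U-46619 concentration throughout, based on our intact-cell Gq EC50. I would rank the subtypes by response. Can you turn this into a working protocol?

Most people would start with ten times the intact-cell EC50 and assume that TP is nearly saturated. After permeabilization, though, TP can lose about 30-fold in potency for G protein activation. That dose may then sit below the midpoint, and weaker coupling could look like none. The outcome depends somewhat on the lab, so check yours before filling the plate.

Begin by getting a dependable signal with Gq, expecting it to be much smaller than in intact cells. Titrate GTP around 1 µM and subtract what GTP produces alone. Confirm permeabilization in separate wells containing apyrase without added GTP. You are ready when U-46619 gives a response above GTP alone and gives none with apyrase. These steps make the assay readable, but they won't bring the potency back.

Next, test the dose, which is the crucial step. Put intact and permeabilized cells in matching buffer and albumin on one reader. Give both ten times the intact-cell EC50, followed by a saturating concentration, and express the first response as a percentage of the second. Intact cells should give about 90% or more, and a further addition should leave both signals unchanged. Fix either failure before continuing.

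If permeabilized cells also give about 90%, retain your range for Gq. If they show almost nothing even at the top dose, examine the raw baselines before reaching for more agonist. If they respond but are clearly below 90%, run U-46619 from 0.3 to 1,000 times the intact-cell EC50 and fit the full curve. Don't report the shift as a change in affinity, since amplification means the two need not match.

Finally, repeat this for the other subtypes, because one multiplier may not suit them all. Compare the responding subtypes using their own curves in permeabilized cells, and use a single concentration only if it lies on every one of those plateaus.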